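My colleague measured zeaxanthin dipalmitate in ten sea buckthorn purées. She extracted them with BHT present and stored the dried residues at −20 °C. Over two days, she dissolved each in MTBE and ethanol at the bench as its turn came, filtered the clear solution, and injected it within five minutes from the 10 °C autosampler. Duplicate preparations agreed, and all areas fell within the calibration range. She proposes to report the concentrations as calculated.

Peak areas like these come from whatever pigment is dissolved when the needle enters the vial. They represent the sample provided that the residue dissolved completely and stayed that way until injection.

With very apolar carotenoid esters, the second condition can fail when solutions spend hours in a chilled tray. The signal ebbs gradually, probably as the ester crystallizes, and neither BHT nor the presence of MTBE ensures against it. Queued extracts of that kind belong at 20 °C.

Here, however, every solution was injected within five minutes of preparation. It barely had time to cool, let alone undergo a loss that develops over hours. Nor does the freezer storage raise a concern, because the material was dry and afterward gave a clear solution. Although the work spanned two days, the last sample was as freshly dissolved as the first.

Her calculation should stand. She should read each concentration from the calibration line, multiply by the final volume and any dilution factor, and divide by the mass of purée. No rerun or time correction is needed.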